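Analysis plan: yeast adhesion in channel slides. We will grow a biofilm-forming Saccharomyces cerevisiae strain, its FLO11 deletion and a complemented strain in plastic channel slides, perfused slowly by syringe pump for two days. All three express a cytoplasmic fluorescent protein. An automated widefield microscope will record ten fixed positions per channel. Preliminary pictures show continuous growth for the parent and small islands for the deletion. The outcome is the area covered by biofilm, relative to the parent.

Coverage will be scored after a flush. Yeast settle readily, and slow perfusion can leave them lying on the floor, where the software cannot distinguish them from attached cells. This would flatter the deletion most, however many channels we ran.

1. In spare parent channels, we will increase flow stepwise and choose a rate and duration that remove drifting cells and bring coverage to a plateau without tearing established growth. No universal setting exists.
2. Every channel will receive that same flush with complete medium at growth temperature. We will record ml/h and minutes.
3. Each position will be photographed before and afterwards. Retention is the later area divided by the earlier area.
4. Back at the perfusion rate, a viability stain suitable for yeast will show whether the remaining islands are alive.

The primary comparison will use retained, viable coverage, provided the parent stays intact, the deletion grows in suspension and complementation restores retention. Islands that leave will be reported as loosely associated cells. Because fragile biofilm may leave too, both sets of measurements will be shown.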